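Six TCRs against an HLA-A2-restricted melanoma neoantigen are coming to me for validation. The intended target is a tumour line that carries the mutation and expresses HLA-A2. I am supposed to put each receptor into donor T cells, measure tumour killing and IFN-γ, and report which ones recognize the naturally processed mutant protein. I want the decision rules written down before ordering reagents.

The tempting rule is to fail anything that leaves the melanoma line alone. Hepatitis B gives me a reason to resist it: a TCR against the envelope epitope S172 can ignore antigen-positive HepG2.2.15 while killing infected HLA-A2 HepaRG. I do not know whether my neoantigen behaves similarly, so I will check.

Most of my effort belongs in target choice. I will try a panel with different backgrounds and antigen levels, placing the melanoma beside an unrelated HLA-A2 line that strongly expresses the full-length mutant protein. The same cells with empty vector or wild-type protein will show whether a response is specific. A control TCR against some other melanoma epitope would show that the tumour can be killed, but not that it presents mine.

Next, if a miss on the melanoma leaves the verdict unclear, I will transfect that line itself with a strong full-length mutant construct, in parallel with empty vector. After confirming expression, I will measure both lysis and IFN-γ. If a response appears, the receptor stays, with a note that it could depend on high expression. If none appears, I will set that target aside as uninformative, unless another TCR against this same epitope responds to it with no peptide added.

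For ranking, I can try comparing function in transduced CD4 cells, a workable approach for HBV receptors, instead of relying on multimer staining. I will include CD8 cells so that I do not overlook receptors that work only there.

Finally, recognition of a transfectant does not establish presentation by tumours. Finalists need confirmation on tumour cells expressing the mutation at its native level, ideally patient material.

My report will advance receptors with mutation-specific recognition of processed antigen on any target. It will reject one for nonrecognition only if every target is negative and one of them is known to present the epitope. I will add the unrelated line and both constructs to the first order.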